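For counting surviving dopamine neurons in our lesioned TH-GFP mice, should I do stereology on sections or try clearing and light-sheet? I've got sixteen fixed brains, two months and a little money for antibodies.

Use stereology. Sixteen brains fit comfortably into two months, whereas establishing clearing and validating automated counts could consume all of it.

1. Cryoprotect in 30% sucrose and cut 40 micrometre coronal sections through the entire midbrain, marking one hemisphere.
2. Stain every fourth section for TH, typically at about 1:1000, using DAB and a Nissl counterstain. Injured neurons can lose both TH and TH-driven GFP without dying, so count Nissl-stained neurons too.
3. Outline the substantia nigra pars compacta by anatomical landmarks, keeping the VTA separate.
4. Count blind with the optical fractionator under a 60x or 100x oil objective. Start with a 50 micrometre square frame and a 120 micrometre grid, and measure mounted thickness before setting disector height and guard zones.
5. Aim for 150 to 200 counted cells on an intact side and a coefficient of error around 0.1 or below. Sample severe lesions more densely.

Pilot two brains first, allow two to four hours of counting each, and keep spare series in cryoprotectant at minus 20°C.

Without a stereology system, apply the same sampling to confocal stacks. I would choose light-sheet only if a local facility already runs iDISCO with TH staining and validated counting, since that protocol quenches GFP and uses considerably more antibody.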